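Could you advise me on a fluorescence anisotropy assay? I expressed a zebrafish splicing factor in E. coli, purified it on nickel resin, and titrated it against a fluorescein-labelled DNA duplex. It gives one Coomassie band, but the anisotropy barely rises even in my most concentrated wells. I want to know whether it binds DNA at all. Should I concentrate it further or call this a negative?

Flat curves can arise when an RNA-binding protein picks up bacterial RNA and brings it into the well, probably covering the surface that DNA would use. Coomassie misses this RNA, which can persist even through boiling in SDS and gel purification. Concentrating your stock would concentrate both.

1. Digest one portion for 30 minutes at 37°C, starting with 0.5 units of RNase A and 20 units of T1 per 500 ng protein. Incubate another with buffer.
2. Spin, and verify that the protein remains in the supernatant. Look for no RNA on stained agarose and an A260/280 near 0.5–0.7 once the fragments are removed.
3. If RNA persists or the protein precipitates, try anion exchange or on-column 4–8 M urea washes with refolding. Their benefit for DNA binding is untested.
4. Titrate both portions on one plate, with probe-free blanks for each. Include duplex plus RNase at every carried-over concentration, since RNase A can bind DNA and raise anisotropy.

The evidence for masking is limited and comes from gels, so let your paired curves decide whether it applies here.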